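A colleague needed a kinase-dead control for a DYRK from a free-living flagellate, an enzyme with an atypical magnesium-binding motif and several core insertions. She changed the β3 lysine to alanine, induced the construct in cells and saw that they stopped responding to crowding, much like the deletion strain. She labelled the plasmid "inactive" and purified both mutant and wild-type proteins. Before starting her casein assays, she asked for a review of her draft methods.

The label is premature. Removing this lysine disables most kinases, but a DYRK with these features may keep something like half its activity. Resembling the deletion strain does not settle the matter. A mutant can interfere strongly while still catalysing, and far less active mutants can leave the response intact, perhaps through differences in expression or partner binding.

She should make further candidates now, changing the activation-loop tyrosine to phenylalanine and separately substituting the catalytic aspartate and any unusual loop residues. Once she has linear conditions, she should test them all together at equal enzyme input, with replicates and a mock purification, avoiding saturated bands. Each mutant's mock-subtracted signal is then divided by the mock-subtracted wild-type signal. The control should be a well-behaved protein with a ratio near zero. If the lysine mutant stays high while others fall, a shared contaminant is an unlikely explanation.

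This concern rests on one kinase and an artificial substrate, so hers could prove inactive after all. She should confirm any remaining activity on a natural substrate when she has one.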